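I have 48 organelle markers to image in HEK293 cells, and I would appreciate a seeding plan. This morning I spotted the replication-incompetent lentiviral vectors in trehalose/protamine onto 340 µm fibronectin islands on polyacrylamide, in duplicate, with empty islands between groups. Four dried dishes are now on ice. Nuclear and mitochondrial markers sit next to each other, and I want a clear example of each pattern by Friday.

Most people would first wash off loose vector, then wash again to remove floating cells. Either wash can put nuclear labels into your mitochondrial islands, possibly by moving material across the narrow gaps. Left alone, the vector mostly stays put.

Instead, add the suspension gently to the dry dishes today. Give them 30 motionless minutes at room temperature, then carry them smoothly to the incubator with their original medium. Support for this is qualitative, so if you want to test a wash, use one dish and compare its empty islands with those in the others.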